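This method is for measuring, by flow cytometry, how well lactobacilli displaying a binder against a viral envelope protein (Env) capture fluorescent, non-infectious particles. The usual negative control, particles lacking Env, overstates background with *Lactobacillus rhamnosus* and HIV-1 particles made in HEK293T cells. Env-deleted particles label about three times as many empty-vector bacteria as Env-bearing particles do. They stick about equally to empty-vector and nanobody-displaying cells, so subtracting their signal hides roughly half the capture.

The sticking probably involves mannose-binding lectins on the bacteria. These might recognize producer-cell glycoproteins on the particles, or the excess signal might instead come from fluorescent aggregates or vesicles in the stock. Why Env-deleted particles stick more is unknown.

In this system, add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) during binding, to samples and controls alike. It cuts Env-deleted sticking about four- to sixfold and preserves binding of Env-bearing particles to display cells. It does not lower the binding of Env-bearing particles to empty-vector cells or improve separation from that control. With sugar present, the Env-deleted control reads below that background and inflates capture if used alone.

Run both particle types on both display and empty-vector strains. Estimate binder-dependent capture as display minus empty-vector signal, using Env-bearing particles. Stain the display tag separately, since fewer than half the cells may carry the binder.

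One way to run the assay is to match the particle stocks by p24 capsid content and add 2.5–20 µL to 3 × 10⁷ bacteria in PBS with 2% BSA and the sugar. Incubate for 4–5 hours at 4 °C, then wash, fix and record the percentage of fluorescent bacteria.

The flow results hold for one *L. rhamnosus* strain in cold buffer. With other strains, producer cells or binders, or in mucus or at vaginal pH, include the sugar as a cheap precaution and add sugar-free tubes to the first run. Keep it if it lowers Env-deleted sticking while preserving binding of Env-bearing particles to display cells.

The usual Env-deleted control remains useful for asking whether binding requires Env, and it serves as background wherever it matches Env-bearing particles on empty-vector cells. Leave out the sugar if your binder recognizes mannose or you want total capture, including natural adhesion. Otherwise, include the sugar, run all four combinations, and take Env-bearing particles on empty-vector cells as your background.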